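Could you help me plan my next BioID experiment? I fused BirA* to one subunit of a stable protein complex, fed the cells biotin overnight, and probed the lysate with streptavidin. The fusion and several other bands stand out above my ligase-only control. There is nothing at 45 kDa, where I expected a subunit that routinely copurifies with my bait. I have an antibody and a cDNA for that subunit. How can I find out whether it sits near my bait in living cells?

Most people would first label for longer, then decide that the subunit is out of reach. But your ligase already works, and distance is only one influence on a band. Roughly, signal is the product of nearby amount, proximity and readiness to accept biotin. A protein that accepts biotin poorly can stay invisible right beside the enzyme.

Confirm with your antibody that the subunit is in the lysate. Then put your effort into making that subunit the bait. Check that the new fusion localizes correctly, and blot it beside the ligase-only control, identifying bands with antibodies.

Look at three positions: the new fusion, its untagged counterpart and your original bait. Strong, specific labeling of the original bait supports proximity despite your first blot. If both forms of the subunit stay faint in that same lane, it is probably a poor substrate. If the new fusion labels itself well, consider abundance or your original tag position too. Should neither protein label the other, leave the question open, because two negatives do not establish separation.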